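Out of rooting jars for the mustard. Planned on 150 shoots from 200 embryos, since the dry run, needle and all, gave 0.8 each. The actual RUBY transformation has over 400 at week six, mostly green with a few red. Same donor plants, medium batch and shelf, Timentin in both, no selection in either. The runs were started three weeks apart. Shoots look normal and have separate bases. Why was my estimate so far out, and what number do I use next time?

Most likely your dry run left out a stimulus. Inoculating wounded immature embryos can give more shoots than wounding alone, so an uninoculated pilot isn't a best case. That happens in camelina, a relative, but needs checking in mustard. Three weeks on, embryo stage or vigour may also have differed, or your dissection and needling improved. RUBY is only a reporter, and mostly green shoots are expected without selection.

Next time, plan on two shoots per embryo without selection, with capacity for three, or 600 from 200, and recount before pouring rooting medium. Include both needling and real inoculation in future pilots. To find the cause, split one size-matched, needled batch between dry, mock and Agrobacterium treatments, three dishes each. If all give about two, it was embryos or practice. If only mock and Agrobacterium do, it's the inoculation media or handling. If only Agrobacterium does, it's the bacteria.

For now, give jars to red or red-sectored shoots, plus a few green controls. Sterile culture tubes will take any overflow.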